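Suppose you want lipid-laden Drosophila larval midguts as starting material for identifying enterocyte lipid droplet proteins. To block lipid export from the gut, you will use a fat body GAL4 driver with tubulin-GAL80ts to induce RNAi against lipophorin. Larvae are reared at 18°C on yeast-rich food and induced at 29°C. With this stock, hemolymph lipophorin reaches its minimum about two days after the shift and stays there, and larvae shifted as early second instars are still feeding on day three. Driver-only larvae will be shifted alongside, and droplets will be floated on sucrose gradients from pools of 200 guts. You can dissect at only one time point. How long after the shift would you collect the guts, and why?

Start with what the knockdown does. Enterocytes keep absorbing and making lipid, but lose the carrier that takes it away. Their droplets therefore reflect how long intake has exceeded export. Some loading should begin while lipophorin is falling, but day two marks only the start of the fullest blockade. Each further hour of feeding should add to the store.

The shift to 29°C does more than release GAL80, because it also speeds development. Wandering larvae stop eating and empty their guts, and the midgut is then remodeled. That could argue for collecting early, but you know that this stock is still feeding on day three. You have no such assurance for day four. The driver-only larvae may develop faster and be near wandering, which would weaken a quantitative comparison. However, your goal is to identify proteins from loaded guts, so the controls should not set the clock.

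The knockdown also deprives other tissues of lipid, and prolonged loading could stress enterocytes and change what coats their droplets. Continued feeding suggests that the gut still functions, though, and collecting a day earlier would probably sacrifice material without removing that risk.

The yeast supplies nutrients, but it also brings its own droplets and proteins into the lumen. That happens on either day, and most yeast peptides can be distinguished by sequence. Sucrose flotation will recover droplets from any attached fat body too, but that depends on clean dissection and does not favor either time. Pooling 200 guts improves yield, although it cannot make lightly loaded cells any richer in droplets.

I would collect about 72 hours after shifting early second instars, allowing roughly a full day of feeding at minimum lipophorin. Take only larvae with food in their guts, and stain a few guts from each genotype for neutral lipid to confirm loading. I am fairly confident that day three will give better material than day two, although the size of the gain is something you have not yet measured.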